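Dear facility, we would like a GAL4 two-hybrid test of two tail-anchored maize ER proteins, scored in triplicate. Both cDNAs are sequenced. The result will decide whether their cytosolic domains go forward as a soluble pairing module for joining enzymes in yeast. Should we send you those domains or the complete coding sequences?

Testing parts alone usually makes us pause, since they can underperform without help from their surroundings. A weakened cancer transcription factor, for example, can fail on an isolated DNA repeat yet work on the whole promoter, possibly aided by neighbours. With proteins like yours, anchor removal can silence a real interaction, so we normally begin with full-length, N-terminal fusions.

That loss may well happen here, but it cannot mislead you. Your module will have no anchors, so a pair that needs them is unsuitable anyway.

Please send the cytosolic domains, ending just before each helix. We'll fuse GAL4 domains to their N-termini, test both orientations against empty-vector controls, and confirm expression. We'll then score histidine and adenine selection and report whether these domains pair by themselves.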